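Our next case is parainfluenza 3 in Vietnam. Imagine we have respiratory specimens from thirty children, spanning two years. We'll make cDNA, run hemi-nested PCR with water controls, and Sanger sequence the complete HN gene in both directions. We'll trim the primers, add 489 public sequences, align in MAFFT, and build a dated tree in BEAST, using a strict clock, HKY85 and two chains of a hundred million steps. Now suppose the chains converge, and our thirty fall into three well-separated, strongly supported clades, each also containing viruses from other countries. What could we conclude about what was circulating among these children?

We start with the shape of the tree. If our thirty viruses belonged to one exclusively local lineage, they would cluster together. Instead, each group is more closely related to viruses from abroad than to the other two Vietnamese groups.

We might wonder whether the strict clock has forced this pattern, since rates can vary among lineages. But modest rate variation chiefly shifts the dates of the nodes. Clade membership rests on shared substitutions across roughly 1,700 bases of HN, and a relaxed clock would be very unlikely to merge three well-separated, strongly supported groups. Our conclusion depends on those groups, whatever their exact ages.

We can therefore conclude that at least three genetically distinct lineages of parainfluenza 3 circulated among these children during the two years. Each belongs to an internationally distributed lineage, consistent with multiple introductions into the local population.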